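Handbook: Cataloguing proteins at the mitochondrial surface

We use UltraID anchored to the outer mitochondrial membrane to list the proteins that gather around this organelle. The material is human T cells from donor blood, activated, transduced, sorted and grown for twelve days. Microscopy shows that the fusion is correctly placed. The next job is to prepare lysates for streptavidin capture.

Signal arises as the ligase attaches biotin to nearby proteins. In expanded primary T cells, the customary 50 µM for 10 minutes can leave nothing detectable.

1. Keep normal biotin-containing medium, because deprivation can stress T cells.
2. Add 500 µM biotin for 16 hours at 37°C so that label accumulates. Use about 2 hours when timing matters.
3. Wash thoroughly before lysis, because free biotin blocks capture.
4. Blot beside a culture given no extra biotin. These settings rest on limited evidence, so confirm a clear increase.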